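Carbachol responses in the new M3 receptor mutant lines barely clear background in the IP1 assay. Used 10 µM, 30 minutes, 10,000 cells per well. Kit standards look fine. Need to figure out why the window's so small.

My first suspect is reduced carbachol potency, since 10 µM may be too low for these mutants. I'll run wildtype and parental cells alongside them and check the following.

1. I'll extend the carbachol curve to 1 mM, or 10 mM if it's still rising, to reveal any rightward shift.
2. If wildtype is weak too, I'll confirm the stimulation buffer contains LiCl (usually 50 mM), then try 60 minutes and 5,000 to 40,000 cells per well. Good standards only validate detection.
3. If only the mutants stay flat, I'll check surface expression. Normal levels would point to defective binding or coupling.
4. If basal IP1 is high after converting ratios to concentrations, I'll add 1 µM atropine to test for constitutive activity.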